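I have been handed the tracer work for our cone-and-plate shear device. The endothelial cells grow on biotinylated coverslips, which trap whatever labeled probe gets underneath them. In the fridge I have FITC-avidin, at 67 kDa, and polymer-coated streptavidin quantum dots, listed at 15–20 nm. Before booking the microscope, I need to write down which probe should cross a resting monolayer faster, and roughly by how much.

Avidin is smaller, but that only settles things if both probes take the same path. Avidin uses junctions, whereas these dots appear to pass through cell bodies, which offer far more area. So I'll predict that the dots lead, with perhaps four times avidin's apparent permeability, even with tight junctions. That figure rests on one cell type and one dot formulation, so I'll overlay the deposits on cell outlines and look for diffuse signal sparing the nuclei. Dots stuck in cytoplasm would look similar, so I also need a biotin-free coverslip.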